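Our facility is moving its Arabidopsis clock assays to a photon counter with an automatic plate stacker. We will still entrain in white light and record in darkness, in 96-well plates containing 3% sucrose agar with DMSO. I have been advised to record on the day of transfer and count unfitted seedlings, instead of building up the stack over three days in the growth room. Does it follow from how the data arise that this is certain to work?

It avoids the added deterioration, though an inherently weak line stays weak.

Each trace reflects its seedling's history: one to three extra light/dark cycles in wells progressively weaken and delay it, whatever the detector. Same-day recording removes both the wait and the accompanying ageing.

Weak traces then fail fitting and vanish from averages. If a fraction f fails and the rest have mean relative amplitude error m, scoring failures as 1 gives an overall mean of (1 − f)m + f. Report all three.

Load the whole stack with six-day-old seedlings in one afternoon, and start at dusk.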